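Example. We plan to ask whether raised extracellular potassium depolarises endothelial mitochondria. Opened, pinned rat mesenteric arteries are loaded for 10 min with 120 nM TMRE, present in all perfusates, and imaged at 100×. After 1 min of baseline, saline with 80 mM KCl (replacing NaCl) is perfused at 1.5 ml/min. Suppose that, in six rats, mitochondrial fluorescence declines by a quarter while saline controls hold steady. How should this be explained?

The decline does not establish that the mitochondria depolarised. It could be explained entirely by depolarisation of the plasma membrane, which lets TMRE leave the cell.

TMRE is a permeant cation that accumulates in two steps, from bath to cytosol and from cytosol to mitochondrial matrix. Each step concentrates it about tenfold per 60 mV, so mitochondrial brightness depends on both potentials.

Is the first step affected enough to matter? Raising potassium to 80 mM should take the endothelial membrane from roughly −50 mV to roughly −15 mV. At equilibrium, that would lower cytosolic TMRE nearly fourfold, and matrix dye would follow even if mitochondrial potential never changed. Redistribution takes minutes, so a fall of a quarter could easily occur along the way. Keeping TMRE in the perfusate fixes only the outside concentration. The steady saline controls argue against bleaching and drift, but their plasma membranes were never depolarised, and using six rats only repeats the ambiguity.

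To separate the two effects, measure background-corrected mitochondrial fluorescence relative to a mitochondria-free region, such as the nucleus, once the signals have settled. Use a TMRE concentration confirmed not to quench, and include FCCP as a positive control. If both signals fall proportionally, dye loss across the plasma membrane explains the result. A fall in their ratio would support true mitochondrial depolarisation.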